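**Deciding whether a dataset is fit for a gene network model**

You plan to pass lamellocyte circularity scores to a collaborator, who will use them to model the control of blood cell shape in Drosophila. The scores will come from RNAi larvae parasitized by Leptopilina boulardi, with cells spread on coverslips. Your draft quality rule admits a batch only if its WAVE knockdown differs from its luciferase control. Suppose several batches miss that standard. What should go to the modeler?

**Cause.** The rule rejects good batches. WAVE or Arp2/3 knockdown deforms plasmatocytes, but lamellocytes look normal even when WAVE is depleted. Filtering this way would deprive the model of valid data, and a normal WAVE score cannot tell you whether a batch worked.

**Remedy.**

1. Base the rule on frl, Rac2 or Cdc42 RNAi. Each makes lamellocytes stellate and lowers circularity, calculated as 4π × area/perimeter².
2. Use Tep4-Gal4 for new crosses. This progenitor driver is also active in lamellocytes and knocks genes down effectively there.
3. Include frl RNAi (VDRC 34412) and luciferase RNAi (BDSC 31603) in each batch, with at least two lines per candidate.
4. Spread every sample for one hour at 25°C on concanavalin A, score only Atilla-positive cells, and collect three biological replicates.

**What to send.** Keep any batch in which frl, Rac2 or Cdc42 knockdown lowers circularity relative to luciferase, whatever WAVE does. Repeat batches lacking such a control using Tep4-Gal4 and frl RNAi, then send the modeler those in which frl shows the expected drop.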